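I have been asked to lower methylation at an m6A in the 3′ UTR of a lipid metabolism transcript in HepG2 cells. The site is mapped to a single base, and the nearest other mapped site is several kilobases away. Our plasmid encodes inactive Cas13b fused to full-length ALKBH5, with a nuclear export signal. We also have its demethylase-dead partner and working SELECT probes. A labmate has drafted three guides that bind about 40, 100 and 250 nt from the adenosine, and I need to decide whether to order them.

Does the guide have to cover the base? It should when the editor is inactive LwaCas13a joined by a short linker to the isolated ALKBH5 catalytic domain. With that construct, even a gap of 3 nt can mean no editing, possibly because the trimmed enzyme holds RNA weakly by itself.

Our plasmid, though, carries full-length ALKBH5 on dCas13b. That editor works from flanking guides, reportedly as far as about 3 kb away. Binding nearby also leaves the adenosine single-stranded, as the enzyme prefers. The drafted positions are reasonable, so I will proceed as usual.

1. I will check that each target window is unique in the transcriptome and that each spacer is its reverse complement, then order all three in the Cas13b scaffold.

2. I will transfect each guide with the active editor and, separately, with the dead version. A non-targeting guide will supply the baseline. I will confirm editor expression before collecting RNA.

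3. I will run SELECT, the elongation and ligation qPCR assay, at the site and at an unmethylated position on the same transcript. For each sample, ΔCt is the site's Ct minus the reference Ct. Subtracting the non-targeting sample's ΔCt gives ΔΔCt, and relative product is 2^(−ΔΔCt). More product means less methylation.

4. I will keep the guide that gives the largest reproducible increase with the active editor and little change with the dead one. Partial removal is all I should expect.

5. Before calling the edit specific, I will assay the other mapped site too, because this editor's reach is long and only loosely defined.

Reported reach cannot guarantee that a particular guide works, but comparing the three will settle that. The order can go in today.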